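Does a low score always belong to the thing being scored? Programs that judge assembled transcripts count the sequencing reads assigned to each. A correct sequence can come last because a longer one containing it collects its reads, so the grade reflects its company as well as its quality.

Similarly, a cell's export of one drug through the transporter OCT1 can slow when a second is supplied outside. The newcomer possibly builds up inside and occupies the export site. The mechanisms differ, but in each case performance seems to depend on who else is claiming a limited resource.

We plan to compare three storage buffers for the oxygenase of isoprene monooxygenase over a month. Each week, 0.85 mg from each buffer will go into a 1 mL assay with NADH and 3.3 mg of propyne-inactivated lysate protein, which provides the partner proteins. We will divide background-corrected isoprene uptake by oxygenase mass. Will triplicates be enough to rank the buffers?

The partners correspond to the reads or export sites, although the rivals here are copies of one protein. Surplus oxygenase lowers the total rate, probably by tying up those partners. Our dose is about 0.26 mg per mg of lysate protein, and 0.25 can already fail, so all three buffers might seem to destroy the enzyme. Replication cannot remove that bias.

Settle the dose before the replicate number. Start at 0.1 mg per mg, or 0.33 mg per assay, and also test a quarter, half and double that amount. Calculate activity per milligram only where rate rises in proportion to dose, and judge from the scatter there whether triplicates suffice. Repeat the titration for each new lysate batch.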